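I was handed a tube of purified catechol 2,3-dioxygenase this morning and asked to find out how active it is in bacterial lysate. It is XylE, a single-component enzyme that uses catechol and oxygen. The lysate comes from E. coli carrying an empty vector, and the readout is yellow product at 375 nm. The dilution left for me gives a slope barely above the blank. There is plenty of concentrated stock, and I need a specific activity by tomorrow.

I should add more enzyme until the slope is easy to measure. The case where that backfires is a multicomponent oxygenase borrowing its reductase, ferredoxin and coupling protein from lysate. There, surplus oxygenase can pull the total rate down, probably by tying up scarce partners, and I would titrate around 0.1 mg per mg of lysate protein. But XylE works alone. My lysate supplies no partner for it to compete over, so that ratio has no bearing on this job.

I will try two, five and ten times the present concentration, keeping lysate, catechol and temperature constant. A cuvette with lysate and catechol but no XylE will give me the background. I will take the earliest linear part of each trace, before substrate depletion or enzyme inactivation bends it, and confirm that the corrected slope scales with the amount added.

Then I will convert absorbance per minute to product per minute using the path length, assay volume and extinction coefficient at my pH. Dividing by milligrams of XylE gives the number I need.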